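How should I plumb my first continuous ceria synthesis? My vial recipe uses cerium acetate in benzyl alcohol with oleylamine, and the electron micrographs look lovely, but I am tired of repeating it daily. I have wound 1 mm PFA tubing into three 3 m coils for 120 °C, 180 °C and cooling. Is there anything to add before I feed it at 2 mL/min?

Tee in water at 1.5 mL/min ahead of the first heater, and let it turn to steam. Without a carrier, your mixture will block the coils. The likely reason boiling helps is that vapor shoves the still-liquid reaction droplets along. Skip the back-pressure regulator, which could cancel that effect, and fasten the outlet in a vented flask behind a fume hood shield. Expect around twenty times a small batch's production rate, with uniform single crystals of familiar shape but larger size. Confirm that against your vial product.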